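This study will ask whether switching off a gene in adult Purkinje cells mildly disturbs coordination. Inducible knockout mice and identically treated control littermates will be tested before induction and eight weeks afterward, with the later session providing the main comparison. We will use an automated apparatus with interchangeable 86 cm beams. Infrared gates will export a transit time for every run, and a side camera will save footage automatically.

A normal transit time does not show that a mouse walked. In at least one line with mild impairment, animals often crawl across about as quickly as others walk. Infrared gates cannot tell these crossings apart, so we will score the footage as follows.

1. Each session will comprise two training days and a test day, with three runs each at 12, 10, 8 and 6 mm. Because the widest comes first, diameter effects will be mixed with practice or fatigue.
2. A scorer unaware of group and session will classify every run. Belly dragging or side clasping will count as crawling, a fall, jump or rescue as failure, and other crossings as walking.
3. Walking success will be walked runs divided by all attempts, per mouse, diameter and session. Runs that never trigger the exit gate will stay in the denominator.
4. At eight weeks, Fisher's exact test will compare the proportions of mice walking at least two of three runs, with a threshold of 0.0125 for each diameter. Baseline proportions will be shown alongside.
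5. Times and hindlimb slips over the central 70 cm will be reported by style. On each beam, we will compare times between groups and between crawled and walked runs.

Is this certain to expose a deficit that the gates miss? No. Laboratories report different patterns, including lines that crawl but are also slower, and deficits confined to the narrowest beam. Step 5 will show whether crawling masks a difference here, though not why the mice crawl. Poor coordination would be the probable reason, with fear, motivation and build as possible contributors, so we will assess weight, strength and gait before attributing it.

Times and slips will remain the main outcomes if all mice walk or the knockouts are clearly worse on those measures. If knockouts crawl or fail more while their times look normal, walking success will become a main outcome.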